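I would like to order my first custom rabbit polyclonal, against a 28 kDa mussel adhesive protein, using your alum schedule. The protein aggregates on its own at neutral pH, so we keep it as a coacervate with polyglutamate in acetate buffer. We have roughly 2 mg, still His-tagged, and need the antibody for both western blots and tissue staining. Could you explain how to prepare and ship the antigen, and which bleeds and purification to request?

I would send it in acetate without polyglutamate, which might lower titres by masking epitopes or competing for alum, though that is uncertain for your protein. Try salt dissociation and nickel purification on a little first. If it aggregates or recovery is poor, send the coacervate. Agree this with the supplier, and ship single dose aliquots overnight on cold packs, to be resuspended and mixed with alum just before injection. The His tag can stay.

A typical alum schedule uses two rabbits, each given 100 µg on days 0, 21, 42 and 63, leaving up to 1.2 mg for purification and testing. Request preimmune serum, a test bleed with titre around day 52 and a final bleed around day 73.

Ask for affinity purification of part of the best serum against polyglutamate-free protein, using antigen blotted onto membrane if it aggregates during coupling. Deplete tag antibodies with an unrelated His-tagged protein.

Try the test bleed on tissue before finishing, because native DOPA modifications can alter recognition.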